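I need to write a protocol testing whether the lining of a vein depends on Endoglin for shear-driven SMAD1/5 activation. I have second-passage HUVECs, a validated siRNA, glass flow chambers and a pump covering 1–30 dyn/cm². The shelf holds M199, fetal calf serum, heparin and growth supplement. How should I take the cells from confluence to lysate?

Whatever I perfuse will set the supply of the thing my target helps capture. That matters in any test of necessity, since a lean supply can make mere assistance look essential.

For Endoglin, that supply is serum BMP9 and BMP10. My reflex for a phospho-blot would be to starve, then stimulate briefly in 0.2% serum. Knockdown does blunt that response, probably through ligand shortage, and I'd end up crediting a vein with a starved culture's dependence.

In 20% serum, the same knockdown has no detectable effect at 30 minutes. Separately, it's known to elevate pSMAD1/5 at 24 hours, so I need both times. I'll keep cells in M199 with 20% serum, supplement and heparin from start to finish. Control and knockdown slides get static, 1 or 30 dyn/cm² conditions, with a ramp before prolonged high shear, and separate lysates at half an hour and a full day.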